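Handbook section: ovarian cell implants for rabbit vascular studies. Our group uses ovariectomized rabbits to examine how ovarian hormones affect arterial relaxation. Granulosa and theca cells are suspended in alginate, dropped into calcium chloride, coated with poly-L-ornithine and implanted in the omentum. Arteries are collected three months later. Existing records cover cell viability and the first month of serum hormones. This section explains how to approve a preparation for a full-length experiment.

1. Assay estradiol weekly through day 90, together with progesterone, FSH and LH. In rats, estradiol can fade from around day 40-60 while the other three hold and cells survive, so those checks cannot replace it. Experience differs between laboratories, and the pattern needs verifying in rabbits.

2. Make matched calcium and strontium batches. Strontium may prevent the fade, although evidence is slim. Pilot its concentration for capsule integrity, viability and secretion.

3. Include intact rabbits and ovariectomized rabbits carrying empty capsules of each gel. These establish normal levels, background and effects of the crosslinker itself.

4. Divide the treated-minus-empty difference in mean estradiol at day 90 by that at day 30. A value near one indicates maintained output. Compare individual slopes after day 40 too, since single dates are noisy.

5. Apply von Kossa stain to early and late explants, because intact capsules can contain mineral. Deposits and falling estradiol with calcium alone implicate the gel. If both batches decline or progesterone climbs, investigate cell loss, oxygen supply and luteinization.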